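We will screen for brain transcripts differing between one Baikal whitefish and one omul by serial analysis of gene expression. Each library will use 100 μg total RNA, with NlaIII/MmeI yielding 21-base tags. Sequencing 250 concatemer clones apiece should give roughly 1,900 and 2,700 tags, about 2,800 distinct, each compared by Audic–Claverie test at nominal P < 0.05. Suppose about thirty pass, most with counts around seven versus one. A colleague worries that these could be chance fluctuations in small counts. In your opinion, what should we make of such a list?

Consider first what happens to a transcript on its way into the count. It is captured, cut, ligated and sampled with very low probability, so small counts do fluctuate. Multiplying 2,800 tests by 0.05 suggests 140 false positives, but most tags appear only once or twice and cannot reach significance. Passing takes at least four or five copies in total. With 4,600 tags spread over 2,800 sequences, roughly 100 to 200 might be that abundant, and these would yield perhaps three to ten chance hits. Seven versus one is stronger evidence when the seven falls in the smaller library, and marginal in the reverse direction. Even so, explaining all thirty would require about 600 testable tags, which these totals make implausible.

Before that, the transcript sits in a fish that is netted, struggles, is hauled up and waits for dissection. Over minutes to hours its brain can induce immediate-early and stress genes. To dominate this list, however, handling would have to differ between the fish and shift many of the most abundant messages severalfold. Cold water slows transcription and decay, and abundant structural and metabolic messages generally change slowly. With prompt, matched dissection, the RNA should largely represent the living brain.

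Finally, each transcript belongs to one individual, with its own age, sex and alleles. A single substitution in the tag or NlaIII site can mimic an expression difference. That may explain a few entries, while ordinary individual variation could explain many, and the test cannot distinguish it from a difference between whitefish and omul.

The list is therefore a reasonable set of candidates, most probably reflecting real differences between these two samples, with a minority due to counting noise. The apparent sevenfold changes are imprecise and probably inflated by selection. Attributing any to whitefish versus omul requires qPCR in additional fish, using primers in conserved sequence.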